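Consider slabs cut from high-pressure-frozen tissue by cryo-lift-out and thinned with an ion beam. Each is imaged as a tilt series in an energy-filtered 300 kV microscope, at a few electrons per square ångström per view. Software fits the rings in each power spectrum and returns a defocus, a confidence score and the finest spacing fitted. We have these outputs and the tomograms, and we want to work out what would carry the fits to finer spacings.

Start with one thin layer at defocus z. Ignoring spherical aberration and amplitude contrast, its power at spatial frequency k is proportional to

sin²(πλzk²) = [1 − cos(2πλzk²)]/2,

where λ is the electron wavelength. The cosine produces the Thon rings.

An untilted slab of thickness t contains layers from z − t/2 to z + t/2. If they contribute independently, averaging their powers multiplies the cosine by

sin(πλtk²)/(πλtk²).

This factor first vanishes when λtk² = 1, at a spacing d = √(λt). With λ = 0.0197 Å, d is about 8 Å for a 320 nm slab and 6 Å for a 180 nm slab.

Dose appears nowhere in that factor. More electrons make the surviving rings clearer against shot noise, which raises the score, but they cannot restore rings that have cancelled. This is a plausible reason why, over roughly 1–9 e⁻/Å², the fitted resolution of untilted lamellae follows thickness and barely responds to exposure. The variable to change is t.

The model is idealised, and the practical evidence is a correlation in one cell type, so calibrate on your own material:

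1. Select the view normal to each slab, and note its score and fitted resolution as distinct quantities.
2. Measure t locally in the corresponding tomogram.
3. Plot fitted resolution against t, and locate the thickness that delivers the spacing you need.
4. Thin the next slabs to that value, or pick thinner regions. For averaging, 180 nm is a provisional upper bound with no special status for CTF fitting.
5. Confirm that t fell and the fits extended, comparing exposures only at equal t.

The argument assumes that noise has not already hidden the rings and that thickness dominates the defocus spread. Do not assume it holds below 1 e⁻/Å², at steep tilts or for thin films of purified particles.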